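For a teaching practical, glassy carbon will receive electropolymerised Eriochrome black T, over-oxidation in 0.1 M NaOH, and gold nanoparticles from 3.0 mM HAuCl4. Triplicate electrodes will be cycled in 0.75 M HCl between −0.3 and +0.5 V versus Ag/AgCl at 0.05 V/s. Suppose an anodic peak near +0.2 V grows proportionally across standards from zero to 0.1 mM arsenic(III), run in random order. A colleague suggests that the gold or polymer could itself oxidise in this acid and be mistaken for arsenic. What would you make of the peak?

I would assign the peak to arsenic. It is the expected stripping signal: arsenic(III) is reduced to elemental arsenic on the gold at the negative end of the sweep, then reoxidised near +0.2 V on the return.

The colleague's suggestion would matter if the electrode materials oxidised at that potential and their current also tracked the standards. Chloride does make gold easier to oxidise, but appreciable dissolution in this acid needs roughly +0.8 V or more versus Ag/AgCl. The sweep turns back at +0.5 V, and the peak lies about 0.6 V short of that region. The polymer has already been over-oxidised, which removes much of its electroactivity. Any surviving quinone-like groups could contribute some background current, but that would also appear without arsenic.

The calibration settles the matter. Every standard has the same acid concentration and sees the same coating and potential window, so oxidation of the gold or polymer would give a signal in the zero standard and a similar one in the others. Here the peak grows in proportion to arsenic, starting from zero. A film that gradually changed with cycling could imitate a trend if standards were run from low to high, but random order breaks that link, and triplicate electrodes guard against a quirk of one preparation.

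For the practical, have students overlay the voltammograms, measure the baseline-corrected peak current, and plot it against concentration for each electrode. They should keep the scan rate, starting potential and any waiting time constant, since these determine how much arsenic deposits. The slope gives the sensitivity, and the spread among the three slopes shows how reproducibly the electrodes were made. The peak can serve as the analytical signal for arsenic(III) over the tested range, up to 0.1 mM.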